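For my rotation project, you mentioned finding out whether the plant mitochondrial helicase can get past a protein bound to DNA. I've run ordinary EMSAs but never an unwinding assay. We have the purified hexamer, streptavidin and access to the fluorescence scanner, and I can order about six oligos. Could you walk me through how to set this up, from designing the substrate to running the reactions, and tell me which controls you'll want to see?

Use a fluorescent fork with streptavidin bound inside the duplex, and establish ordinary unwinding first. This Twinkle-type helicase should move 5′ to 3′, so design a 40 bp duplex with a 40 dT 5′ loading tail and a 20 to 30 dT 3′ tail on the opposite strand.

Order each strand with and without a mid-duplex biotin-dT, putting Cy5 on both versions of the loading strand. Specify a PEG4 spacer, since streptavidin can fall off standard biotin-dT in a duplex and mimic removal. The fifth oligo is a trap, an unlabelled copy of the loading strand's duplex region. Keep the sixth for redesign. Anneal with 1.2-fold excess unlabelled strand to make unmodified, tracking-strand biotin and excluded-strand biotin forks.

Preincubate 2 nM fork with 10 to 100 nM hexamer for ten minutes in 25 mM Tris pH 7.5, 50 mM potassium acetate, 10 mM magnesium acetate, 1 mM DTT and 0.1 mg/mL BSA. Add 100 nM streptavidin for ten minutes, then start with 5 mM ATP, 20 nM trap and 5 µM biotin, which catches displaced streptavidin. Sample over 30 minutes at 30°C, stop with 20 mM EDTA and 0.2% SDS, and run unheated on 10% native polyacrylamide.

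I'll want no-enzyme, no-ATP and boiled controls, each fork with and without streptavidin, and a shift showing nearly complete binding that survives 30 minutes with free biotin and no enzyme. Try streptavidin before helicase too. It may not matter for this enzyme, but inhibition only in that order suggests hindered loading. Compare unwinding rates. With the tracking-strand block, product that stays shifted suggests bypass, while unshifted product suggests removal.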